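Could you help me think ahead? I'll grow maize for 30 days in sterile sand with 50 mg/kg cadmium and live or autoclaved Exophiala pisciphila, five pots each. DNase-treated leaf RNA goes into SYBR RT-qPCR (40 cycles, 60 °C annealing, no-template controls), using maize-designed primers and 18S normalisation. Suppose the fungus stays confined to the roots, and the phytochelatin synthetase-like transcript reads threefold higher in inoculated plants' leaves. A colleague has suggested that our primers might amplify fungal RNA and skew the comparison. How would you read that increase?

Your colleague's concern depends on fungal template being in the tube. It would matter in colonised roots, particularly because 18S is conserved enough for plant primers to amplify fungal rRNA. But you are extracting leaves, and the fungus stays in the roots. To mimic your result, stray fungal RNA would have to supply twice as much target signal as the maize transcript itself, through primers designed for maize. Trace contamination or transported RNA is very unlikely to do that. Any fungal contribution to 18S would also inflate the denominator and make the increase look smaller.

The other question is whether 18S cancels properly between treatments. Inoculated plants may be larger and less stressed, with a different ribosome content per gram of leaf. However, rRNA makes up most of total RNA, so loading equal RNA removes most of that difference. To create your result, 18S would have to fall threefold relative to messenger RNA generally, or read about 1.6 cycles later for a technical reason. That is unlikely in comparable leaves with intact RNA. Sample the same leaf position, dilute the cDNA so that 18S is in its linear range, and check that its raw Cq values are similar between groups. Otherwise, both groups share the same sand, cadmium dose, primers and added fungal material.

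I would read this as a real, roughly threefold increase in the maize transcript in leaves, caused by live root colonisation under cadmium exposure. It is a systemic plant response, which could arise through signalling or through altered nutrition or cadmium delivery to the shoot. It doesn't by itself show more phytochelatin or better detoxification, since the gene is only annotated as synthetase-like and phytochelatin synthase is largely controlled by metal activation. Leaf cadmium and phytochelatin measurements would address that, but fungal cross-amplification is no reason to discount the increase.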